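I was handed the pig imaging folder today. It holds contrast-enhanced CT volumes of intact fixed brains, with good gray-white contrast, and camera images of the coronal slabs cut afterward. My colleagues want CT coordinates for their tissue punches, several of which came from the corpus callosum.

I'm tempted to fit one surface per cut, but the hemispheres may have slid lengthwise as the fissure gaped, leaving each at a different CT depth. So I'll register twice, using separate 3D hemisphere masks. I'll finish both fits by adjusting sparse in-plane and depth displacements together, permitting around 7 mm, since 3 mm could force false sideways corrections. The callosal punches need a seamless map, so I'll use wT_left + (1 − w)T_right, easing w from one to zero across the midline. This is unproven here, so I'll check independent landmarks.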